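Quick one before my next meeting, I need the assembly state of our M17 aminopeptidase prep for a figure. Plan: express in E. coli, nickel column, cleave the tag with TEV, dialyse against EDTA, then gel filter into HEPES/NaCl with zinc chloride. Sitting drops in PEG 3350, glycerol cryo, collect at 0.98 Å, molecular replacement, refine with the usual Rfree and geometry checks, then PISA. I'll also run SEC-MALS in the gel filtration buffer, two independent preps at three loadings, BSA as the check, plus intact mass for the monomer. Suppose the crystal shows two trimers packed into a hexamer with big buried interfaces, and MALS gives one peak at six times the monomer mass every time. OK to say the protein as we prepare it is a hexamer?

Let's suppose the protein were really a trimer or monomer in your buffer, and see whether we could still get those results. The crystal alone could fool us, since PEG and high protein concentration favour contacts, and PISA only estimates whether an interface would survive in solution. MALS is independent of that packing. It gives mass from scattered light and concentration, so an elongated trimer eluting early would still weigh in as a trimer.

Could a mixture average out to six subunits? A rapidly exchanging mixture would generally shift in mass with loading, and aggregates would be unlikely to give the same single peak across two preparations. BSA checks the instrument, intact mass fixes the monomer, and bound zinc adds negligible mass. Any realistic error in the refractive index increment is far too small to turn three subunits into six.

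The metal history deserves a look, because assembly in some M17 enzymes depends on their metal ions. EDTA could loosen the hexamer, and zinc could restore it or bridge surface histidines. However, the tag has been cleaved, removing the most obvious artificial bridge, and indiscriminate bridging would tend to give assorted sizes. Two trimers with large interfaces are also the expected architecture for this family. Even if zinc is needed for assembly, it is part of your preparation and is present during MALS, so your statement would still hold.

We might also wonder about E. coli's own hexameric M17 enzyme, PepA. It would have to dominate both preparations to explain the peak, and the intact mass and sequence fit to the electron density would expose that substitution.

Yes, given those results, go ahead and say that the protein as prepared is a hexamer. I am very confident that the risk of a wrong assignment is small, because the crystal shows the arrangement and MALS independently establishes the mass in your zinc-containing buffer at the concentrations tested. The claim needs no further experiment.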